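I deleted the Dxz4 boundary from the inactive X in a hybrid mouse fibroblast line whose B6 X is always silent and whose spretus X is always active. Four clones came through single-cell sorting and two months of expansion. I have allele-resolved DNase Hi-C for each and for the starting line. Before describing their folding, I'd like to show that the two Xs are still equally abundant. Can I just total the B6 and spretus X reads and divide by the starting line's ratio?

Count only trans pairs, meaning those joining different chromosomes. Cis pairs overrepresent the inactive X (Xi), and a deletion that refolds it can enlarge the excess. Dividing by your starting line could therefore leave a normal clone looking as though some cells had gained an Xi.

1. In each library, keep deduplicated trans pairs with mapping quality of at least 30 at both ends. Drop pairs linking the two Xs.
2. Assign each end to B6 or spretus using its own variants, and count ends per chromosome.
3. Inspect every autosome's B6/spretus ratio and remove clear outliers, even in the starting line.
4. Calculate Xi/Xa = (B6 X / spretus X) / (summed B6 autosomes / summed spretus autosomes), using the retained autosomes.
5. Judge any departure from 1 against the spread of autosomes normalized the same way. An extra Xi gives about 2, an extra active X about 0.5, and Xi loss about 0.

Sensitivity to rare abnormal cells is untested, so confirm with genomic DNA allelic ratios and count chromosomes by X-paint FISH.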